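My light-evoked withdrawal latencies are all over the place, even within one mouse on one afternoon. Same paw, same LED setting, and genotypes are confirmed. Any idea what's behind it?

My best bet is that the light reaching the skin varies, even though the LED setting doesn't. A few millimeters of distance can change irradiance considerably, as can angle, mesh or urine. Mount the LED at a fixed distance under clean, dry glass, and aim at the same midplantar spot with the paw flat.

Next is the mouse's state, since grooming, sleeping and alert animals respond differently. Habituate for 30 to 60 minutes and stimulate only when it is still and awake, with all four paws down.

You may also be near threshold, where small differences produce large swings in latency. Run an intensity series and work at about twice threshold. Repeated trials can sensitize or fatigue the response too, so alternate paws and leave at least two minutes between them.

To separate these, put a power meter at paw position and deliver twenty flashes, which also catches LED drift, then shift the source as much as your aim normally varies. Next, film ten trials with fixed geometry. Tighter latencies implicate delivery, a trend across trials suggests repetition, and outliers that track posture point to state.

Check your timing as well, because these withdrawals can take only tens of milliseconds and need video at 500 frames per second or so. If scatter persists, use response probability to brief pulses across intensities, but plot the latencies too, since the spread may be real. Pulses can give separate fast and slow clusters, and slowly rising light can give widely varying latencies in a pan-sensory line. If you use a ramp, compare it with pulses in the same mice and report each animal's variability alongside its median.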